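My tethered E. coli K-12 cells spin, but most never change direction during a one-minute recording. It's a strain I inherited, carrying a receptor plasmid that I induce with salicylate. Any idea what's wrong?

Most likely the receptor level is wrong. Too little gives weak CheA activation and almost constant counterclockwise rotation, while too much can disrupt signalling or overwhelm adaptation. I'd work through these in order:

1. Titrate the induction. Try 0, 0.3, 0.6, 1 and 2 µM salicylate, a usual range for pKG116-type plasmids, in tryptone broth with antibiotic at 30 °C, harvesting near an OD600 of 0.5. Check your units, since salicylate is itself a repellent at much higher concentrations.
2. Confirm what you inherited. Hosts lacking cheA, cheW, cheY or cheR turn mostly or entirely counterclockwise, whereas loss of cheB or cheZ favours clockwise. A mutant receptor can lock either way. Sequence the plasmid and move it into a known receptorless host with intact che genes.
3. Remove leftover stimuli. Wash twice into 10 mM potassium phosphate at pH 7, 0.1 mM EDTA, 10 mM lactate and 1 µM methionine, then wait 20 minutes. Many chemotaxis strains are methionine auxotrophs and stop switching when starved of it.

The quickest check is to tether wild-type RP437 alongside, filming at 60 frames per second or more. If it also fails to switch, suspect the buffer or recording. Otherwise, its predominant direction shows you what counterclockwise looks like through your optics. To choose an induction level, compare spreading on 0.25% tryptone soft agar across the salicylate series.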